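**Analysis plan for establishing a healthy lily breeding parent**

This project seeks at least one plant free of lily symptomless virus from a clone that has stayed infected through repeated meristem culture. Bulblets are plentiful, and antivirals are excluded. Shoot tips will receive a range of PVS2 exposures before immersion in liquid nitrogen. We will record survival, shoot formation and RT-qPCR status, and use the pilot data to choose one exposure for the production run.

We will select the prolonged exposure at which about 3–5% of frozen tips form organized shoots, extending the series in 15-minute steps until it is reached. Peak regrowth will not guide selection, since it probably preserves infected cells. Short exposures will be ineligible even if regrowth is poor, because they tend to leave stubborn viruses behind, as do moderate extensions and unfrozen treatments.

This rule is tentative and borrowed from potato. We will therefore count a plant as clean only if it tests negative at three months and again after three greenhouse months.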